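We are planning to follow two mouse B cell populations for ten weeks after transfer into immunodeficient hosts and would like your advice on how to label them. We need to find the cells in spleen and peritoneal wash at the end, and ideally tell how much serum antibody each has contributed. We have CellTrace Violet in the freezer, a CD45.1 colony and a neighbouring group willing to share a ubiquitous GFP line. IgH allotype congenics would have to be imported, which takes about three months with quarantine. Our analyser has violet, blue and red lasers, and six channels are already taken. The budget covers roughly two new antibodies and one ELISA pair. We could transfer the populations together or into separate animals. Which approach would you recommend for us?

I would transfer the populations into separate animals, using CD45.1 donors for both and CD45.2 hosts. In Rag-deficient recipients, all serum antibody comes from the graft, so you can measure each graft's contribution without importing anything.

Spend the budget on anti-CD45.1, anti-CD45.2 and a mouse IgM ELISA pair (or IgG, if that is your expected output). PE-Cy7 and APC work well if those channels are free, and CD45.1 alone will do if space is tight. Start with five or six matched hosts per group, equal cell doses and two uninjected controls. Bleed before transfer and at weeks 2, 6 and 10, then run all sera together. Count donor cells with beads, and include CD19-low cells so that you don't miss plasma cells.

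If your populations are B1a and B1b, keep CD5 in the panel, since B1a grafts can become mixed over weeks and hide a difference between groups. This may not happen in every setup, so check by counting both subsets in each mouse, and plot its antibody level against each count.

If competition matters, or one population must come from a CD45.2 strain, add a group receiving CD45.1 and CD45.2 cells at 1:1. B cell markers will exclude Rag host cells, but you won't know which population made the antibody. Import the allotype congenics only if you need that answer within one animal, allowing for breeding time and allotype-specific reagents.

CellTrace Violet will dilute out as the cells divide, so save it for a first-week pilot. GFP offers little over CD45.1 here and takes up your FITC channel.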